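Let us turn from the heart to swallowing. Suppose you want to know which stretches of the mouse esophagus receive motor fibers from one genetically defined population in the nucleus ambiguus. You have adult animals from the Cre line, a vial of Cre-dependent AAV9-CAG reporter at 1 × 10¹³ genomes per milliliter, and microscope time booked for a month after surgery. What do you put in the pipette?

Most of you would load it neat, because the axons are long. But AAV in the ventrolateral medulla can make mice suddenly ill two or three weeks later, ahead of your collection date. So dilute it tenfold, and give fifty nanoliters at each of three sites along the nucleus. Then find the fibers with an antibody against the reporter. This advice comes from limited experience with cardiac tracing, so first follow a few mice daily for the whole month, and confirm both that they stay well and that esophageal endings show up.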